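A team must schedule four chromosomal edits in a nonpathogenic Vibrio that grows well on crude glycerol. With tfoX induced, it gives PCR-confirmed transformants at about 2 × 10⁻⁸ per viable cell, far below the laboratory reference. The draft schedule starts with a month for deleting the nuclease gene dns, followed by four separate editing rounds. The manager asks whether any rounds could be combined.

**1. Why is it too early to fix the schedule?**

The measured frequency may reflect a shortage of QstR, a second regulator needed to express DNA uptake and integration genes. Inducing tfoX does not guarantee enough of it. Protecting donor DNA by deleting dns would leave that shortage in place.

**2. Which experiment belongs first?**

Build one inducible tfoX-qstR operon and compare it with tfoX and empty vector, in replicate, in both strains. Supply 300 ng of donor with matching 3 kb arms, then compare resistant colonies per viable cell on a log scale. Rare genuine transformants make this host a good candidate. A gain of 100-fold is possible, although support is too limited to budget on it, and superiority to dns deletion is untested.

**3. What would justify combining rounds?**

Under the best condition, supply a selected marker together with an unselected edit. Genotype resistant colonies and calculate the fraction carrying both. Combine rounds only if that fraction makes screening practical, since marker frequency alone cannot establish multiplex performance.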